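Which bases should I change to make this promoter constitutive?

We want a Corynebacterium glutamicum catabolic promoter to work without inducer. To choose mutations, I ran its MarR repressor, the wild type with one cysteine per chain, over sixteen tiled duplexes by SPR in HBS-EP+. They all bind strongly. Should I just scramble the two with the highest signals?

Hold off, because those two may not contain the operator. Without reductant, a single cysteine can leave a repressor giving strong signals everywhere, probably through disulfide-linked multimers. Reduce your stock, then redo the same screen with fresh 1 mM DTT in both the instrument buffer and the protein dilutions. Do this before experimenting with salt, competitor or lower concentrations. How often this happens is unknown, but a drop to a few positive duplexes would support it. Narrow those down by truncation and place your mutations in the site they define.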